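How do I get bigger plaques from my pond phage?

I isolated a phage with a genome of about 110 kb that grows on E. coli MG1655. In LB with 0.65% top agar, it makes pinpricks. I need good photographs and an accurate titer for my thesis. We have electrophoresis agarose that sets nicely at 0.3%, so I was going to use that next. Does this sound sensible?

Best answer: Keep the 0.3%, but use plain bacteriological agar, at 3 g per liter of LB over a 1.5% bottom layer. The firmness you like in agarose probably holds phage back. It can cost you half the plaque width or more, plus part of the count. Your present recipe could also be reading severalfold low.

That advice rests on limited evidence, so see where your own counts level off. Put the same dilutions into 0.2%, 0.3% and 0.5% agar, two plates each, in three separate experiments. Don't vary the cells, top-layer volume or incubation. Let everything harden flat for half an hour at roughly 20 °C, giving 0.2% extra time, and don't invert anything wobbly.

Include a ruler in your photos and measure only isolated plaques. Divide each count by (mL plated × dilution), then compare the logs. Among the recipes tied for highest titer, stick with the softest that sets reliably and keeps plaques apart. You will probably want 0.3% for titering, while sparsely plated 0.2% may make the best picture.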